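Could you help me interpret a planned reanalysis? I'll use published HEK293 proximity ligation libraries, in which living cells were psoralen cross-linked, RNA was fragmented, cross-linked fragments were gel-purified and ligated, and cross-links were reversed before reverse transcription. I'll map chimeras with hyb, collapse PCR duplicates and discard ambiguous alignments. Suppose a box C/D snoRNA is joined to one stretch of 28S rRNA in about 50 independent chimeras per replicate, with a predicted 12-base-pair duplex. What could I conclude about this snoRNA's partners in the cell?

A chimera shows that two fragments were together at ligation, so the first question is whether they could have separated and found new partners in the tube. Here, psoralen joined the strands covalently while the cells were alive, gel purification enriched for those joined fragments, and the cross-links were reversed only after ligation. Cross-linked partners therefore could not exchange during the step that recorded their identity, and separation afterwards cannot change the ligated sequence.

Some background ligation occurs, especially with RNA as abundant as 28S, but it tends to scatter across abundant fragments. It is a poor explanation for about 50 independent molecules per replicate converging on one stretch with 12 base pairs of complementarity. Your filtering also deals with PCR copies and ambiguous mapping.

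The duplex is the right length for a box C/D guide interaction. If it lies immediately upstream of box D or D′, the rRNA nucleotide paired with the fifth base upstream of that box is the predicted 2′-O-methylation site, although pairing alone does not establish methylation. Psoralen also captures some duplexes better than others, so the snoRNA may have additional partners that you do not see.

You could conclude with good confidence that this snoRNA base-pairs directly with that stretch of 28S rRNA, or its precursor, in living HEK293 cells.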